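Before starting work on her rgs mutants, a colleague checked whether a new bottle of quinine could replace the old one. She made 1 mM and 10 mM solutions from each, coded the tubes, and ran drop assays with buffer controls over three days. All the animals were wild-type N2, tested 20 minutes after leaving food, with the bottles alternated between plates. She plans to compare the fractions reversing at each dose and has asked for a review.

Her design is appropriate. A single wait misleads when genotypes lacking signaling inhibitors move from apparent insensitivity to hypersensitivity on different schedules, as RGS single and double mutants do. Here both bottles were tested on N2 after the same wait, so food deprivation affects both groups equally and no time course is needed. She should calculate the difference between bottles at each dose, with a confidence interval that accounts for testing day, and accept the new bottle if both intervals fall within the laboratory's chosen tolerance.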